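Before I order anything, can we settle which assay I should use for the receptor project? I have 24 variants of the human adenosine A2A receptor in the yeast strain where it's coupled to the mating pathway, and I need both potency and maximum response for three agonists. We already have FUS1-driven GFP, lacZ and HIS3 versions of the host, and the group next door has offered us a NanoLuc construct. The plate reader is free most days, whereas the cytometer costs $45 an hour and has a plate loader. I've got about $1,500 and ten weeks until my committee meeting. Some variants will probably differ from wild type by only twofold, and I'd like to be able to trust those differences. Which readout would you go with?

I'd use FUS1-GFP on the plate reader. You already have the strain, it needs no substrate, and you can afford the independent repeats that make twofold differences believable. The main risk is yeast autofluorescence, so spend the first two weeks on a pilot before committing.

Run wild type, a likely weak variant and an empty-vector control on three separate days. Use low-fluorescence medium buffered near pH 6.8, black clear-bottom plates and a starting OD600 around 0.1, keeping DMSO constant at 1% or less. Read GFP and OD from four hours through overnight, then fix one endpoint. I'd proceed if wild type gives at least a fivefold window, with a day-to-day standard deviation of about 0.15 or less in log EC50. If basal signal is high, try adenosine deaminase to remove released adenosine, unless your agonist is a substrate.

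For the full set, use eleven half-log concentrations plus vehicle, with wild type on every plate. Your 72 curves fit on twelve plates with controls, and four runs using independent transformants make 48 plates. That should fit in weeks three to seven, with the money going mainly on plates and agonists. Fit each run separately and compare log EC50 and maximum response with the same plate's wild type.

If GFP's window is too small, switch to lacZ with a fluorogenic or CPRG substrate, which is sensitive and still affordable. NanoLuc is worthwhile for very weak responses, but adds strain construction and substrate costs. I'd skip HIS3, because growth and 3-AT concentration distort both potency and maximum. Cytometry at about an hour per plate would cost over $2,000, so reserve around $300 for checking key variants for nonresponding subpopulations.

Lower receptor expression can reduce both potency and maximum, so use the remaining weeks to check expression of your hits before attributing their differences to signaling.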